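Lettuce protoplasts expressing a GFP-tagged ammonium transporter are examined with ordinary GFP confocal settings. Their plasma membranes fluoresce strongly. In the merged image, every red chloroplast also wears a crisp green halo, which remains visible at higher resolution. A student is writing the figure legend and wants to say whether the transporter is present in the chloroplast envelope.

1. The usual reading is that green around red means envelope GFP, but what does that overlook? Chloroplast autofluorescence can itself make a green halo, even at high resolution, although chlorophyll emits mainly red light.

2. What should the student measure? She should compare green-channel lifetimes in the halo, plasma membrane and chloroplast interior. GFP typically shows 2–3 ns, while the background is usually shorter-lived.

3. When may the legend name the envelope? It may do so only after the halo shows GFP's lifetime or spectrum and markers distinguish the envelope from its surroundings.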